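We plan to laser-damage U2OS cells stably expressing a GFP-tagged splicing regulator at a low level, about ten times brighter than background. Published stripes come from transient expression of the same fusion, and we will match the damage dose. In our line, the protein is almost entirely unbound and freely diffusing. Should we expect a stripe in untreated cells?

Dimness is the usual worry, but ten times background is ample for imaging.

A subtler issue is that you are borrowing a prediction from a system with a larger supply. When an existing job ties up most of a small stock, a new demand gets very little. That is probably why the splicing factor SNRPA1 barely forms a stripe at low expression, yet does so with extra protein or after transcription or splicing is inhibited.

However, that requires the molecules to be occupied, and yours are already free. Enrichment is measured relative to starting brightness, so having fewer of them needn't reduce it. Yes, expect a stripe. Use the untreated line as planned, image immediately, and normalise the track to the whole nucleus.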